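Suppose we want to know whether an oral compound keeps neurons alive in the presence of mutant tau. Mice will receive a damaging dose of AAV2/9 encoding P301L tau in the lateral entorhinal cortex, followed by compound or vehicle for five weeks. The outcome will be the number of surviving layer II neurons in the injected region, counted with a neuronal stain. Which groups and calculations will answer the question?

Start with how each count arises. A mouse begins with some number of layer II neurons, the vector transduces a share of them, and tau kills a share of those. Thus:

Survivors = starting number × (1 − fraction transduced × fraction of transduced cells killed).

Next, ask whether anything else enters this number. When AAV-delivered tau destroys this projection, even a harmless co-injected reporter appears in scattered dentate neurons. An experiment that reads dentate labeling as tau propagation therefore needs a group given reporter and tau vectors together, because reporter alone tests only intact axons.

Here, however, the count is taken at the source. No term in the equation depends on which dentate cells contain tau or how it reached them. The ordinary comparison of compound with vehicle is right, and it proceeds as follows.

1. Give both groups the same vector lot, dose and injection, and assign treatment at random. This balances starting number and transduction on average.

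2. Include mice given a comparable particle dose of reporter vector alone. Comparing them with uninjected tissue shows whether surgery and vector cause damage, and their count supplies the baseline, B.

3. Check tau expression in compound and vehicle animals, preferably in a subset collected before cells are lost. A compound that merely lowered expression would also leave more survivors.

4. At five weeks, count layer II neurons by stereology within the same anatomical boundaries, blind to treatment. Call the compound mean C and the vehicle mean V.

5. Tau-related loss without treatment is B − V, and the number rescued is C − V. The fraction of loss prevented is therefore (C − V)/(B − V). Estimate its confidence interval using the mouse as the unit.

Run the comparison without a co-injection group. If survival is reliably higher with the compound and expression is comparable, report that it protects entorhinal neurons.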